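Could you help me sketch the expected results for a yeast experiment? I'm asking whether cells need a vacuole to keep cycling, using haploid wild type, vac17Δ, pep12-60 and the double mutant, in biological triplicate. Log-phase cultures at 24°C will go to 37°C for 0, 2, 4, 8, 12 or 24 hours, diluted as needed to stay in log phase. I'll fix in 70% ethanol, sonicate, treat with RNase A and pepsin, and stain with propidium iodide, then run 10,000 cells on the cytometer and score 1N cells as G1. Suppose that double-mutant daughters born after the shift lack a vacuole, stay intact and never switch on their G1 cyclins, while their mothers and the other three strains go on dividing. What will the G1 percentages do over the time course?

If I picture myself as a cell moved to 37°C, I first pause briefly before Start because of heat shock. That could raise G1 in every strain, but I recover within an hour or two, so only the earliest sample should be affected.

As a double-mutant daughter, I am born with 1N DNA and never start replication. Sonication separates me from my mother, and dilution removes us in equal proportion. Could hours of waiting push me out of the 1N gate through extra bulk or mitochondrial DNA? My signal would have to move much of the way towards 2N, and with RNA and protein digested, a modest shift is likelier.

As a mother, I keep dividing, but each division adds only an arrested daughter. Our population therefore grows linearly, and cycling cells make up about 1/(n+1) of it after n divisions.

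I therefore expect the double mutant's G1 percentage to climb quickly and then level off. Assuming two-hour cycles, my rough estimates are 30–40% initially, 55–60% at 2 hours, 70–75% at 4, 80–85% at 8, 85–90% at 12 and 90–95% at 24, with mothers supplying a small 2N remainder. Slower mothers would delay this rise. Wild type and both single mutants should stay near their starting values, apart from a possible early bump.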